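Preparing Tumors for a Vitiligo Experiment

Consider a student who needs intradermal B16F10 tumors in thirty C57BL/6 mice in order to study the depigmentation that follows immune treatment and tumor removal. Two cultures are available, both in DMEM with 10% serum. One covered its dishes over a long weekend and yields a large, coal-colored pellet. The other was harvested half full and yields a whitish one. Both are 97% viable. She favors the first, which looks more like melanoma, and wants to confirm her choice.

The whitish culture is the one to inject, and the dark one should be discarded. At 80–100% confluence, B16F10 cells accumulate pigment, extend dendrites, and lose some of their ability to form tumors. Smaller or absent tumors follow, along with weaker vitiligo induction. Dye exclusion misses the change because the cells remain alive.

Suitable cells are obtained by splitting a thaw first at 50–60% confluence and holding it below 80% through three to five passages. Larger numbers must come from additional dishes. Each pellet is examined: gray to white is acceptable, whereas black calls for a new vial.

A pale batch with at least 95% viability is kept on ice and injected within an hour, at 2 × 10^5 viable cells, into unpigmented skin of mice aged seven to nine weeks. More than 90% should bear tumors exceeding 2 mm on day 4.

The evidence on color comes from a single laboratory and does not establish melanin as the cause. With another medium or subline, first relate color to measured tumor size.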